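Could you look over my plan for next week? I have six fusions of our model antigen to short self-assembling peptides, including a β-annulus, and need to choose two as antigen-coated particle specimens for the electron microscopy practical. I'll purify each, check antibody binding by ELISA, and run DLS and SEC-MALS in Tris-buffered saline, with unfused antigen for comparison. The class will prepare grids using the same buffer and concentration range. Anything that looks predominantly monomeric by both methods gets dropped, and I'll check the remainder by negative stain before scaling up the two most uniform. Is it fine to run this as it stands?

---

What you need is a particle that shows up on the students' grids, so I first ask whether your screen could discard one. Short assembly peptides, including a β-annulus, can associate in a concentration-dependent way, and dilution on a size exclusion column could pull particles apart. But you drop a construct only if DLS also calls it monomeric. DLS involves no column dilution and is strongly weighted toward large species, so a substantial particle population would be hard to miss.

Could a fusion assemble only at another pH, salt level or concentration? It could, and the attached antigen might prevent assembly altogether. Since the class will use the same buffer and concentration range, though, either would make it a poor specimen for your purpose. Something that assembles only while drying on carbon would hardly be a dependable teaching sample either.

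In the other direction, amorphous aggregates could pass as particles by light scattering, but your negative stain check will reveal them before you scale up. It also tests whether the particles survive adsorption and staining, just as they must during the practical. Unfused antigen shows whether the antigen associates on its own. ELISA alone can't prove that epitopes are exposed on intact particles, but with a purified genetic fusion each subunit carries antigen, which is adequate for this exercise.

I'm fairly confident that the plan will pick out usable specimens if your six include them. Run it as it stands and scale up the two most uniform.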